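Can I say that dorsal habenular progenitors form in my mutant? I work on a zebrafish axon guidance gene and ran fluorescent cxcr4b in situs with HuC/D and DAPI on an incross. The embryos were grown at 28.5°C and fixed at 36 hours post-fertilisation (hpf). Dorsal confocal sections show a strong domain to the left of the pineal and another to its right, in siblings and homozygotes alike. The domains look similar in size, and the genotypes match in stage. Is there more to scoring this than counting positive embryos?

Yes, you can say that, and counting positive embryos is the right analysis.

Paired cxcr4b staining is misleading at around 28 hpf. At that age it comes mainly from the pineal's own projection neurons, while the habenulae have barely begun to express the gene, so an embryo lacking progenitors can look normal. You fixed at 36 hpf, when habenular expression is robust, and your sections place the domains outside the pineal. They are what you take them to be, and there is no need to repeat the experiment.

Score the left and right sides in each embryo, preferably blind to genotype, and give the number positive out of the number examined for each group. Show a representative section with the pineal labelled. If you want to claim equal size as well, measure the domains in the stacks you already have.

You can then write that cxcr4b-positive dorsal habenular progenitors are present on both sides in mutants at 36 hpf. Whether they go on to produce neurons with normal projections is a separate question.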